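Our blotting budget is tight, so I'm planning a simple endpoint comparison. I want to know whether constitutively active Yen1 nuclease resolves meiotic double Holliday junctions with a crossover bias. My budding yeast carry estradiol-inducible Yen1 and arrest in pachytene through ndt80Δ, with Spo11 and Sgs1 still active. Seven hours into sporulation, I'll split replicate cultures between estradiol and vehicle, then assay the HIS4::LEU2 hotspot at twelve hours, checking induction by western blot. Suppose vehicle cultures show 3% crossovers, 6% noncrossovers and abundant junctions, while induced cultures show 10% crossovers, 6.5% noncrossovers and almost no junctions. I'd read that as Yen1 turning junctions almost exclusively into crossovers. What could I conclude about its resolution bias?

The proposed reading rests on a subtraction: induction adds 7 percentage points of crossovers and 0.5 of noncrossovers, apparently making resolution 93% crossover. Split cultures control for entry into meiosis, the western checks induction, and ndt80Δ keeps the normal Cdc5-triggered resolution largely off. Attributing the net change to Yen1 is therefore reasonable.

To measure bias, however, the subtraction requires other pathways to make the same amount of product in both arms. The arrest does not freeze recombination. Spo11 can keep making breaks, and Sgs1 keeps directing intermediates into noncrossovers during those five hours. Active Yen1 can cut such intermediates, as well as the junctions already present. It could thus generate noncrossovers while preventing others from forming, leaving their total almost unchanged.

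Whether this matters depends on the amounts. Suppose noncrossovers stood at 2% at seven hours. Vehicle cultures would then have gained 4 points and induced cultures 4.5. If the usual route continued untouched, Yen1 contributed only 0.5. If Yen1 took over its substrates, it contributed all 4.5, against 7 points of crossovers, which is only about 60% crossover. With a smaller starting value, that share approaches 7 out of 13.5, essentially unbiased. Conversely, if noncrossovers had already reached 5.5%, there would be little room for replacement, and the share would be near 90% or above. The same twelve-hour blot fits all these cases.

The disappearance of junctions does not settle the matter, because their abundance is a standing pool and does not count everything that passed through it. Removing junctions may also destabilize synapsis and permit further breaks, so the two arms need not process equal numbers of events. More endpoint replicates would sharpen the totals without revealing their origin.

The most useful extra lane is therefore a sample from each culture at the seven-hour split, which would limit how much replacement could be hidden. I would add that, and argue for a strong bias only if noncrossovers were already near their final level. From the endpoints alone, you could conclude that Yen1 induction depletes junctions and increases net crossovers, but its resolution could be anywhere from roughly unbiased to strongly crossover-biased.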